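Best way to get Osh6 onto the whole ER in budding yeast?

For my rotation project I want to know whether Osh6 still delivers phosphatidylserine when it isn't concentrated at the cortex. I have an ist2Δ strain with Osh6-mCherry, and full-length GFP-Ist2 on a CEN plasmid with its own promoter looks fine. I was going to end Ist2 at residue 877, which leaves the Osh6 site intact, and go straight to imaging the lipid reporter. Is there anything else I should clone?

Put Ist2 residues 704–761, the Osh6-binding region, on a well-behaved ER membrane protein, and demote your truncation to a comparison. Tagged Ist2[1–877] does not disperse cleanly in ist2Δ cells. It mislocalizes and looks aggregated, even from its own promoter. A prenylation anchor rescues it, which suggests that the long tail needs fastening at both ends. That rescue also restores tethering, so it won't give you Osh6 on the general ER.

With the truncation alone, a reporter defect could just mean you have little working Ist2, and dim transformants are unlikely to be a way out.

The graft is only a proposal, so try a few hosts, with the site facing the cytosol and 23 or 40 extra residues on its ER side. Look for a nuclear ring that matches an ER marker. Then verify that Osh6-mCherry follows it and fails to follow a binding-site mutant. After that, your reporter becomes informative.

Not every lab sees the same behavior, and the aggregation is inferred from images, so check your truncation next to full-length Ist2 yourself.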